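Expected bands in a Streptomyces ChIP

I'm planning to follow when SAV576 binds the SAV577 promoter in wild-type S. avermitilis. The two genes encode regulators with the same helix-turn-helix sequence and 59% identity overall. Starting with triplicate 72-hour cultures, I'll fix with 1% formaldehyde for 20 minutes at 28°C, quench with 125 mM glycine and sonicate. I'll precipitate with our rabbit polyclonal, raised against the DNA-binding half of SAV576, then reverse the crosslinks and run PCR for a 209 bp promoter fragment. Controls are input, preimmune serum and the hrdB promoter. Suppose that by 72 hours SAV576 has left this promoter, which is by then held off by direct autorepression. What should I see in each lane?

ChIP recovers DNA attached to anything the antibody recognises. Your polyclonal was raised against the region containing the shared helix-turn-helix, so it probably recognises SAV577 too. Direct autorepression means SAV577 is sitting on this promoter at 72 hours.

Expect a 209 bp band in the input and probably in the immune lane, even though SAV576 has left. Its strength will depend on cross-reactivity after fixation. Preimmune serum should give little or nothing, and hrdB should amplify only from input, so the controls would look clean while you misread the timing.

Use epitope-tagged SAV576 or serum depleted against SAV577, and check that the signal disappears in a SAV576 deletion strain.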